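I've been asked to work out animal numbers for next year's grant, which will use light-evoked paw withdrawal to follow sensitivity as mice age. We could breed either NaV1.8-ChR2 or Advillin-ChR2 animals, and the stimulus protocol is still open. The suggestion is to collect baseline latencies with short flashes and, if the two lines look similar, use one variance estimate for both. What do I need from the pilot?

My calculation depends on the variance, and flashes alone could give me the wrong one. These lines look fairly similar under pulses, yet with a slow ramp the NaV1.8 animals withdraw early and consistently while the Advillin animals sometimes take much longer. Most of that scatter is between trials in the same mouse. If I keep only animal averages, I won't see where it comes from, or how much extra trials would help.

So the pilot needs both waveforms from a mounted source, with automatic timing. I'll find thresholds with five 100 ms pulses at each of five intensities, give three pulses per step above threshold, and run seven 15 s ramps per mouse, stopping the light at withdrawal.

Then I'll plot cumulative latencies and tabulate each mouse's median and coefficient of variation (standard deviation over mean) for each waveform. Repeated trials sharpen an animal's estimate, but my sample size is still the number of mice. I'll give the grant separate calculations for each line and waveform, using their own within-mouse and between-mouse variances.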